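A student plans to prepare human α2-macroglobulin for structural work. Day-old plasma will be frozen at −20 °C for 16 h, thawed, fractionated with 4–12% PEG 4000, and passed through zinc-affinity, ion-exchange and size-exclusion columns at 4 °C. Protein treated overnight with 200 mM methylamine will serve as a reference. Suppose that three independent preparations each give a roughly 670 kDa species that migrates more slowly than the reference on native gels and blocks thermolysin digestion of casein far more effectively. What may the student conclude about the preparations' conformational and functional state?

I first ask what the reference represents. Methylamine cleaves the internal thioesters of human α2-macroglobulin and converts it to the compact, electrophoretically fast form, which can no longer trap proteases effectively. The native form is more open and migrates more slowly. A size of roughly 670 kDa is reasonable for the approximately 720 kDa tetramer, but cannot distinguish these states, so the mobility and inhibition carry the argument.

My main worry would be that storage and freezing at −20 °C had damaged the thioesters or changed the conformation. Freezing can harm this protein, although a single short freeze in protein-rich plasma is a fairly mild exposure. To overturn the interpretation, it would have to convert much of the material that was finally purified. I would then expect a substantial fast band and weak inhibition, resembling the reference. All three preparations show the opposite, and these measurements were made after every handling step, so extensive damage does not fit.

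I also wonder whether something carried over, such as a chelator from the zinc column, could inhibit thermolysin directly. Subsequent ion exchange and size exclusion should remove small molecules, and the loss of inhibition after methylamine treatment points to the thioester-dependent trap. Casein is a suitable substrate because it is large enough to have poor access to trapped enzyme, which could still cleave small peptides.

I would let the student conclude that the preparations are predominantly native, slow-form, tetrameric α2-macroglobulin, functional in protease trapping and suitable for structural work on that state. The results do not establish that every subunit has an intact thioester or that all particles share one rigid conformation. If an exact intact fraction is needed, the student can measure the thiols released by methylamine, expecting close to four per fully native tetramer.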